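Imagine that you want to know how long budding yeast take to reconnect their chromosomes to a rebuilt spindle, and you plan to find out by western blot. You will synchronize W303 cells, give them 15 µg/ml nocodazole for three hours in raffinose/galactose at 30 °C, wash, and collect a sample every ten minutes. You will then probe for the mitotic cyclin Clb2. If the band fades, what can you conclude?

The customary answer is that the chromosomes have reattached, but a fading band shows only that APC/C, the enzyme that condemns Clb2, is active. In W303 treated this way, more than half of the cells that eliminate Clb2 start while the checkpoint protein Mad2 is still in foci, our usual evidence of unattached chromosomes. They are probably escaping arrest early, although leftover or unrelated spots could swell the count. Your lysate mixes them with everything else.

So you need to watch single cells. Film synchronized cells carrying Mad2-GFP and Clb2-mCherry from G1 through the wash and division, with an untreated culture alongside. For Mad2, take eleven planes, 0.3 micrometers apart.

Next, subtract background from each Clb2 trace, smooth it and find where the lasting fall begins. Keep separate counts of cells that stay arrested or degrade only partway.

Now deconvolve the Mad2 stacks, make maximum projections and apply a Laplacian-of-Gaussian filter, which picks out spots. Take each cell's highest value in every frame. Call Mad2 localized if the value at Clb2 onset exceeds 1.1 times that cell's maximum over the first twenty minutes, in G1. Try nearby cutoffs and frames too.

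What might you see? If untreated cells come up positive, or small adjustments overturn the answer, recalibrate or label the kinetochores, where chromosomes attach. If foci form in arrest and vanish before onset, Clb2 is a reasonable stand-in for recovery. If they commonly remain only in drugged cells, classify cells one by one and track a fluorescent chromosome to measure missegregation.

You can reduce those errors, at the price of later mitotic exit. The APC-A mutant weakens binding of APC/C to its activator Cdc20, but can leave roughly four cells in ten with undivided nuclei. Alternatively, supply extra Mad2 from one GAL1-driven copy, adding 2% galactose to raffinose-grown cells an hour before G1 release. That obscures the Mad2-GFP spots, so in those cells, score the marked chromosome.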